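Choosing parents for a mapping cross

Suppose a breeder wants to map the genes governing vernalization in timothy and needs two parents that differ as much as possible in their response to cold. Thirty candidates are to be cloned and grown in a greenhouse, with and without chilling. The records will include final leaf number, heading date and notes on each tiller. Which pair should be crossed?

A hasty ranking by leaves saved could pair two cold-requiring parents, one of them mistaken for unresponsive. In most greenhouse timothy clones, final leaf number hardly changes even when heading depends on cold. The breeder could then spend years on a family lacking the intended contrast.

Parents must be chosen on heading. Bring chilled and unchilled copies into 16 h days together, grow them at 20/15 °C for about 100 days, and record heading dates, listing plants without heads separately. Score tillers as vegetative, elongating or generative, because a stem alone is not flowering. Include known northern and southern accessions, and run the screen twice.

Day length is part of the trait and must be reported with it. Nothing flowers at 12 h, while at 20 h a candidate that needs cold at 16 h may head without it.

Cross a candidate that heads only after chilling with one that heads equally quickly and completely without cold in both runs. If none meets the second description, use the one whose heading gains least from cold.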